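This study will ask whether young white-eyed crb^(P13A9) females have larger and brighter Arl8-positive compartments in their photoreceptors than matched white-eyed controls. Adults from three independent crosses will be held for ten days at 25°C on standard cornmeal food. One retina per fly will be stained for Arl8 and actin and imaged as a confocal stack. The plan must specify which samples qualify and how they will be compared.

Only flies housed with 12-hour days at 2,100–2,500 lux and completely dark nights will qualify. This exposure reveals the difference in this particular mutant without obvious rhabdomere loss. Continuous darkness abolishes the difference, continuous bright light masks it by inducing control clusters, and dimmer days may conceal it.

We will dissect about six hours after lights-on. Spots must lie at least five standard deviations above the regional mean, in slices at least 1 µm apart. Stack means will be normalized to parallel controls. We will conclude that there is an early change only if mutants exceed controls with rhabdomeres intact.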